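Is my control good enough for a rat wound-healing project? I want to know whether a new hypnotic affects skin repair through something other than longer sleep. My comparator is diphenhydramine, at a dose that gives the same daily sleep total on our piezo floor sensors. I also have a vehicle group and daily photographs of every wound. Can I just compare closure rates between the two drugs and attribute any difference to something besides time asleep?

First record EEG/EMG in a subset of rats under vehicle and both drugs, because you do not yet know that they sleep equally long. Floor sensors recognize a motionless, evenly breathing animal. An antihistamine can leave a rat in that condition while it is awake, and your new compound may do so to a different extent. Equal readings can therefore hide unequal sleep. Subtracting vehicle only removes the error that undrugged rats share.

1. Use the doses and dosing time from the healing experiment, and collect piezo data simultaneously if you can. When rats cycle through treatments, leave washout periods and balance the order.
2. Score wake, NREM and REM for each hour, then total the light and dark phases separately. Extra piezo sleep in the dark, when rats are normally active, is a warning of sedation. Similar daily curves do not excuse you from the EEG, however.
3. Find the bias for every treatment and phase by subtracting EEG sleep from piezo sleep. Then use true gain = piezo gain − (drug bias − vehicle bias).
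4. Calculate confidence intervals for the difference between the drugs in EEG total sleep and NREM sleep. Both must exclude differences that are substantial relative to the sleep gained. A nonsignificant test is not enough. If they fail, retune the doses using EEG.

If the match holds and healing differs, you can argue that duration alone is insufficient, although sleep depth could still matter. Without that confirmation, say only that healing differed despite similar piezo estimates. Longer true sleep, altered sleep architecture and actions unrelated to sleep would all remain candidates.

The direct evidence for this bias is thin and comes from mice given a high dose of doxepin. There is no correction factor to borrow, so your paired recordings must establish its size in rats.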